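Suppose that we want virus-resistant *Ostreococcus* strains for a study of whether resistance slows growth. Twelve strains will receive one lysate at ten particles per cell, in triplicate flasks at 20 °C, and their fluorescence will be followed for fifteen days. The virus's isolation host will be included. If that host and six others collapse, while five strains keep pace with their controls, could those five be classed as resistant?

A dead lysate is the obvious worry, but seven collapsing strains would dispose of it.

The weaker link is that a general property would be assigned from a failure to respond in one kind of test. Such a failure describes the test conditions as well as the organism, and replicates share those conditions, so their agreement cannot separate the two.

Here every observation comes from liquid. Some of the five might be lysed in another format, in which case the growth comparison would count susceptible strains as resistant. The isolation host gives no warning, since a highly susceptible strain dies either way.

*Ostreococcus* strains that survive a virus in liquid can be cleared by it in soft agarose, and occasionally the reverse occurs. The reason is unknown. Before forming the groups, test all twelve both ways with the same lysate, starter cultures, light and temperature. Embed exponentially growing cells in 0.15% agarose, spot 3 µl of lysate in duplicate, and read at seven days. Repeat disagreements with a dilution series, looking for discrete plaques. Report each format separately, keep reproducibly assay-dependent strains as their own group, and describe double negatives as showing no detected lysis.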